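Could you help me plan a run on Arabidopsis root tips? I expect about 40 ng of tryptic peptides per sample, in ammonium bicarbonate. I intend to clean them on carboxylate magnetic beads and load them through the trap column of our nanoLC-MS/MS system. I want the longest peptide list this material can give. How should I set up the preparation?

Your list comes from the peptides that survive binding, washing, elution and injection in detectable amounts. At nanogram inputs, plain bead clean-up (SP2) loses identifications. Adding mixed-length polyethylene glycol (PEG) first more than offsets that loss, giving more identifications and signal than even unprocessed digest, probably by limiting adsorption to surfaces.

Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Before the beads go in, add it to give 0.01% or 0.1% in a 15 µL sample. Avoid 1%, which can erase the gain.

Add 6 µL of 50 µg/µL beads and 399 µL acetonitrile. Wash twice with 500 µL acetonitrile and elute twice with 54 µL of 2% acetonitrile. Have 0.001% PEG 20,000 in every final vial, controls included. Keep the trap in line, as some PEG survives clean-up.

Start with 40 ng portions of pooled digest, comparing 0, 0.01 and 0.1% PEG against unprocessed material. Then process the root tips at the lowest dose that gives the full gain without wider peaks.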